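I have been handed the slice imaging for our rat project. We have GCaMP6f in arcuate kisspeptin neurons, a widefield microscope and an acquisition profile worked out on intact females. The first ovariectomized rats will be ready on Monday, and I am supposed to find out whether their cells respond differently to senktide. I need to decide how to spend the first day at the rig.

The light I collect depends on calcium between events as well as on indicator abundance. In mice, gonadectomy can leave these neurons severalfold brighter at rest despite a constitutive promoter, apparently unchanged indicator protein and no rise in event rate. If rats behave similarly, our profile could saturate the camera during stimulation. I cannot assume that they do, so Monday is for testing. I will image both groups at one low power, apply senktide and inspect raw peaks. If no power suits both, I will adjust illumination while keeping exposure and gain fixed.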